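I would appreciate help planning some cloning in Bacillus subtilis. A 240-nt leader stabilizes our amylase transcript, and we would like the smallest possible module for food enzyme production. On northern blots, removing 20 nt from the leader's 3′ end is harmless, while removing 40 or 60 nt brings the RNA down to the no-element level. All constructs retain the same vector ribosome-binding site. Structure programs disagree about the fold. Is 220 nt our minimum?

You know that 220 nt is enough, but something much shorter might also work. Both unsuccessful deletions could end within one expendable structure whose remains spoil the stabilizer. Repeating the blots would not reveal that, whereas removing the rest of the structure could.

Since you lack a trustworthy fold, walk across the remaining leader in 20-nt steps, deleting 80, 100, 120 nt and so on. Build the whole set at once so that a stretch of weak bands does not tempt you to quit.

Normalize for loading, subtract the no-element signal from each value, and divide by the full-length signal after the same subtraction. Let the spread of your controls determine what counts as active.

Choose the shortest leader that reliably works, however many longer ones fail, and support it with cuts 5–10 nt to either side. Such rebounds are only thinly documented, so you may find none, in which case your present endpoint stands. Before using the module at another position, compare it there with the complete leader, because it may need its flanks.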